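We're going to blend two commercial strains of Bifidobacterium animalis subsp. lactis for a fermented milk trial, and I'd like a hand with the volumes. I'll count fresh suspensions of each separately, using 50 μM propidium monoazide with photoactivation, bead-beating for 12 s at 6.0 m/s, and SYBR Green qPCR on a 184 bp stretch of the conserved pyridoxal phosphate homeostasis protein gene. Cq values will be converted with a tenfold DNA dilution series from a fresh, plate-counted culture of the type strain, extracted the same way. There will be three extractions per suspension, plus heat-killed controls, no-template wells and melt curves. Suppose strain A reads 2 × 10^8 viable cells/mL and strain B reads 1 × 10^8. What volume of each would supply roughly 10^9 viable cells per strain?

Your count depends on live cells keeping the dye out until the light step, so I'd start with what they experience on the bench. They meet oxygen during transfers, sit for some minutes in propidium monoazide, and then get illuminated. That could injure a very oxygen-sensitive anaerobe, but B. animalis subsp. lactis is among the most oxygen- and acid-tolerant bifidobacteria. A large fraction would have to become leaky within minutes to shift your volumes, which is unlikely for fresh cells kept cool under the lamp. After photoactivation, their survival no longer affects the count.

The reverse concern is that dead cells with intact membranes get counted as viable. That matters after prolonged storage or acid stress, but they should be a small minority in fresh suspensions. Your heat-killed controls will show whether the dye adequately suppresses the 184 bp product from membrane-damaged cells.

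Finally, the cells meet the beads, and 12 seconds may not break every thick Gram-positive wall. However, the standard gets the same treatment, so incomplete lysis largely cancels. A twofold error would require about a twofold difference from the type strain in DNA recovered per colony-forming unit. Members of this subspecies are very closely related, so with fresh cultures and a conserved target I wouldn't expect that from lysis, clumping or primer matching. Your numbers are effectively CFU equivalents, which suits this purpose.

Use 5 mL of strain A and 10 mL of strain B. That supplies roughly 10^9 viable cells of each, or 2 × 10^9 in 15 mL altogether. Resuspend each well before pipetting, and keep them chilled and blend soon after counting so that the numbers still describe what goes into the milk.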